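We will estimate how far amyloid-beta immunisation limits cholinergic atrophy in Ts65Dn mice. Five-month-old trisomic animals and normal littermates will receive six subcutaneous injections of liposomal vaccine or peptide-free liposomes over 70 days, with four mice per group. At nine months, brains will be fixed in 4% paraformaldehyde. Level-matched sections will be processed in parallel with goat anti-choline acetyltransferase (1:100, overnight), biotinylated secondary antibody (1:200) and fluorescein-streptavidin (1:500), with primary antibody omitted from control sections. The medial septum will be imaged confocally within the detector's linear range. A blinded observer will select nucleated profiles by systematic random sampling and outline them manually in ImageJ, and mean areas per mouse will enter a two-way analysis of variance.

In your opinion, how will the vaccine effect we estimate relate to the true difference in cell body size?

A medial septal cholinergic cell body is roughly 15 μm across, giving a profile near 180 μm². Atrophy or rescue of roughly 10 to 20% would change that by 18 to 36 μm², equivalent to moving the whole boundary by about 0.4 to 0.8 μm.

If vaccination raised choline acetyltransferase content, brighter cells might be outlined more generously. However, the enzyme fills the cytoplasm, and with a high-aperture objective the confocal edge is blurred over only about 0.2 to 0.3 μm. Within the detector's linear range, extra brightness scales that edge without moving its half-height position. An observer might still shift the outline by roughly 0.05 to 0.1 μm, adding 1 to 3% to the area. Mimicking a substantial rescue would require several times that shift. Antibody depletion or saturation of biotin sites would likewise alter brightness much more than width.

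A second possibility is that the most atrophied neurons lose so much enzyme that they escape sampling. If an extra tenth of the neurons were invisible in control trisomics, and these were 30% smaller than the rest, that group's mean would be inflated by about 3%. This would trim the apparent benefit. Erasing it would require a much larger fraction to disappear, which is unlikely at this fairly early stage of degeneration, particularly as amplified staining keeps moderately depleted cells visible.

The estimated vaccine effect should therefore track the true difference in cell body size in both direction and approximate magnitude, with biases of perhaps a few percent of cell area. Absolute areas will describe fixed tissue, but shared shrinkage should largely cancel in percentage comparisons. With four mice per group, the estimate will be imprecise, but there is no strong reason to expect it to be systematically misleading.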